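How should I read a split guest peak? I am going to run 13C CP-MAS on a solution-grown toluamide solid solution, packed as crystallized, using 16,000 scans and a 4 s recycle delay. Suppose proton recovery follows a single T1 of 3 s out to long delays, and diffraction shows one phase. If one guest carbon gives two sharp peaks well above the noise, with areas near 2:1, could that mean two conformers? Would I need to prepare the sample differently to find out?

It could mean two conformers, and you can pursue that with the sample you have.

Special preparation is worth considering when the proton T1 is so long, hundreds of seconds or more, that you cannot collect enough scans to see the guest. Dry ball-milling with a little anhydrous CuCl2 is then something to try on spare powder, although the evidence is thin and comes from benzamide:nicotinamide. Your T1 is 3 s. Your delay is already close to the optimum of 1.3 times T1, and the run takes about 18 hours. Treatment would add copper and might alter the very populations you want to see.

Work through the usual interpretation.

1. Exclude spinning sidebands. Check whether either peak lies a multiple of the spinning frequency from a strong host line, and change the rate if it does.
2. Check the assignment. A carbon bonded to nitrogen can be split unevenly by residual dipolar coupling to 14N, especially at lower fields. Look for doubling at guest carbons away from nitrogen.
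3. Compare the shifts with spectra of the pure host and pure guest. A little separately crystallized guest can escape detection by powder diffraction.
4. Fit the pair with consistent line shapes and inspect the residuals. Other doubled guest signals should give a similar ratio.
5. Check the ratio at a few contact times before calling it a population ratio, because cross-polarization efficiency can differ between sites.
6. Compare the shift differences with calculations for the candidate conformers. Different neighbours in a solid solution can also give different shifts.

If the doubling survives the first four checks, conclude that the guest occupies two environments. If the last two also agree, report two conformers at roughly 2:1, measured on the untreated sample with your planned settings.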